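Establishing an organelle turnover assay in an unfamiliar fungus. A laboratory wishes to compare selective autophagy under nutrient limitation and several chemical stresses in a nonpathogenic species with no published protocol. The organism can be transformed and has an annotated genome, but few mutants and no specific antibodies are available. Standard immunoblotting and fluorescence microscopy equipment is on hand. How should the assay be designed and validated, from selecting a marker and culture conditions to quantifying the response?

I would use a GFP cleavage assay backed by microscopy. GFP resists vacuolar proteolysis, so delivery and digestion of a tagged organelle protein yield a 27 kDa band detectable with commercial anti-GFP.

Choose an abundant resident protein by orthology, such as Pex14 for peroxisomes, Tom20 or Om45 for mitochondria, or Sec63 for ER. Tag its C terminus with codon-suitable GFP, ideally at the native locus, and confirm normal localisation and growth in two or three transformants. Make GFP-Atg8 and cytosolic Pgk1-GFP strains too, since selectivity means turnover exceeding that of bulk cytoplasm.

Start with exponential cultures or young mycelium in defined medium. Wash into nitrogen-free medium and sample at 0, 2, 4, 8 and 24 hours alongside fed controls. For pexophagy or mitophagy, pregrow on oleate or a respiratory carbon source respectively. Titrate each chemical around the dose that halves growth, including vehicle controls and viability checks.

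Prioritise deleting ATG1 or ATG8, which should abolish macroautophagic cleavage, and confirm vacuolar GFP using FM4-64 or CMAC. If deletions are difficult, 1 mM PMSF offers weaker evidence by inhibiting vacuolar proteolysis. Harvest into TCA, because fungal proteases readily generate free GFP during lysis.

Quantify free GFP divided by free plus intact signal on unsaturated blots from at least three independent cultures. If your stresses include DTT, blots may understate its effect, since it can inhibit vacuolar proteolysis in yeast and may do so in your fungus. Before ranking treatments, compare the vacuolar share of cellular GFP fluorescence at matched times, which needs no cleavage but is pH sensitive. Strong delivery with little cleavage suggests impaired degradation. If both are weak, try another marker or score vacuolar delivery of a tandem mCherry-GFP tag.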